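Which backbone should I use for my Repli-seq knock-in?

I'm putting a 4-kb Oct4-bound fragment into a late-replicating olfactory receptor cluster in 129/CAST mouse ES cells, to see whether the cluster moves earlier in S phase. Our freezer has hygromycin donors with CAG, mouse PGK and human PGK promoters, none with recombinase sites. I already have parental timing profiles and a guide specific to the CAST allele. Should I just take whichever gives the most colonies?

Take the human PGK donor, and sequence it to make sure the label is right. Your marker will be present during the measurement, and colony yield says nothing about whether it disturbs timing. Mouse PGK can pull a silent, late domain partway earlier, and CAG can pull harder, so either could imitate your fragment or hide its effect. Human PGK gives resistance and usually leaves timing unchanged.

That holds only for a short, terminated transcript, so don't aim it into a long gene.

Make a second CAST knock-in containing just the marker. With biological replicates, get log2(early/late) per allele in 50-kb bins, then take (CAST − 129) in each knock-in minus (CAST − 129) in the parent. Examine single bins and the cluster mean. The marker-only line should be indistinguishable from zero, ideally by multi-fraction Repli-seq in such a late region. Don't skip it, as the ranking is only established at one locus.

Also look for readthrough in allele-resolved nascent RNA from both lines. A shifted control, or extra transcription with the fragment, calls for a marker-free version.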